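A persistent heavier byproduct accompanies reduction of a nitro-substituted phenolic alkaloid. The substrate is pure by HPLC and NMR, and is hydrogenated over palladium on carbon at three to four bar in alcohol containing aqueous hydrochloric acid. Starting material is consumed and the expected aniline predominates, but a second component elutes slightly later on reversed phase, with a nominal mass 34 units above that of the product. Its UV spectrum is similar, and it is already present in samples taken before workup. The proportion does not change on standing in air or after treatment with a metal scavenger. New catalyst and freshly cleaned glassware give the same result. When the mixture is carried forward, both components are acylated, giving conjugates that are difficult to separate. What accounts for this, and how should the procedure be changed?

The byproduct is almost certainly ring-chlorinated product, with hydrochloric acid supplying chlorine despite the reducing conditions. The amino group remains, so both components acylate. An M+2 peak at one third intensity would confirm chlorine. The site and mechanism are uncertain. The electron-rich phenol ring is a likely site, though the intermediate arylhydroxylamine can also capture chloride on its own ring in a Bamberger-type reaction. NMR of the isolated byproduct should show which ring lost a proton.

Hydrogenate the free base in methanol with five to ten equivalents of acetic acid and 10 to 20% by weight of Pd/C, agitating vigorously so that hydroxylamine does not accumulate. Exclude chloride, including hydrochloride salts. Sulfuric acid is a poor substitute because it can promote hydroxy or alkoxy byproducts. Iron in acetic acid is a good fallback, as is Raney nickel with hydrazine in ethanol.

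Existing material can often be dechlorinated with Pd/C and ammonium formate in warm methanol, tested on a few milligrams first. Failing that, separate it by reversed phase before acylation.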